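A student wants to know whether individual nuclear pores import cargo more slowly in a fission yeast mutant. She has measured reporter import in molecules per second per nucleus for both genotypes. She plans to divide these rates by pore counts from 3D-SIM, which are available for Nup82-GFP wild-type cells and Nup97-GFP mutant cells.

**1. What could distort her answer?**

Her denominators come from different nucleoporins. Markers can disagree reproducibly, even when brightness or subcomplex matches, creating an apparent transport difference.

**2. What should she measure?**

She should recount both genotypes together with one tag, in stage-matched cells. Within each experiment, relative import per pore = (mutant import / control import) / (mutant count / control count). She should replicate this independently.

**3. Could she convert the existing counts instead?**

Offsets are too poorly characterized to assume. Each marker needs its own wild-type baseline, measured alongside the other.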